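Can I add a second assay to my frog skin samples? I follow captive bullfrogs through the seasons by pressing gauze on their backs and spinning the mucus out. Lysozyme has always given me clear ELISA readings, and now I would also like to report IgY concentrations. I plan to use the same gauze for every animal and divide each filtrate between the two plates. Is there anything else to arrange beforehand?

Best answer: Test the gauze for each protein first. A material can release one protein and hold back another, so identical sampling could understate IgY in every frog. Gather some mucus without an absorbent and divide each sample equally among centrifugal filters holding gauze, wipe, cotton or nothing. Spin them, then assay matched portions on one plate per target. Percentage recovery is 100 times the material's concentration divided by the empty-filter concentration. Pick a consistently high performer for each protein, and share one material only if it passes for both. Preferences from other species may not transfer.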